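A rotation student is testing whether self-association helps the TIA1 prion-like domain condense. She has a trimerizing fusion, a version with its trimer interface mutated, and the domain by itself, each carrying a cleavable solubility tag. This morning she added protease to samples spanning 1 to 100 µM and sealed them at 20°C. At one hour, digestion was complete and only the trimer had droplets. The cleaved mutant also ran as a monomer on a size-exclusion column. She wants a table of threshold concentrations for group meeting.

**1. She should leave the chambers sealed and image all three constructs together after at least 12 hours. Why does this matter most?**

Losing the tag allows condensation, but weakly interacting molecules may need another 10 to 12 hours to produce droplets. The probable cause is slow nucleation. An early comparison confuses being slow with needing more protein, and so overstates the benefit of trimerization. The slowest construct must set the common scoring time. Her monomer peak offers no reassurance, because a protein can remain monodisperse for most of the delay and still separate afterward.

**2. What could her table say if the meeting were this afternoon?**

For the mutant and the lone domain, it could say, "No droplets had appeared at one hour, and the threshold is undetermined." It should not list "above 100 µM" or any fold change. Some of the wells that look empty today may contain droplets tomorrow, which would put the threshold inside the range she has already tested.

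**3. How does she obtain values that she can defend?**

Besides reimaging her existing chambers, she should prepare a series that takes the weak constructs to 300 µM or more if possible, concentrating them before removing the tags. She adds protease, seals at once so that evaporation cannot raise the concentrations, and maintains 20°C. Separate aliquots let her verify cleavage.

She scores every construct at the same elapsed time of 12 hours or more, then returns at around 24 hours. This second look matters because the guideline comes from a narrow set of proteins and does not guarantee equilibrium. If more dilute wells have turned positive, she waits longer. She counts round droplets and excludes fibrils and aggregates.

Each table entry then gives the highest clear and lowest droplet-containing concentrations, with time, temperature and buffer. The heading should read "apparent threshold" unless she has shown equilibrium, for example through a stable supernatant concentration that does not depend on how much protein she added.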